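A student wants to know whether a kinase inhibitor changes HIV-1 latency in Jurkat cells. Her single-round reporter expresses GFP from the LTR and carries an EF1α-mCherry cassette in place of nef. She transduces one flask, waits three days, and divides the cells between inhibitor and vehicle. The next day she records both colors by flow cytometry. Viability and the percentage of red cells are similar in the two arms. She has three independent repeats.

**1. When does a two-color reporter create latency of its own?**

This can happen when the constitutive cassette lies between the tat/rev coding exons. Tat and Rev may then become scarce, so cells look silent because of the vector. The remedy is to put the cassette downstream of the second exons, giving up Nef.

**2. Does that concern, or a difference in dose, affect her comparison?**

No. A cassette replacing nef already lies beyond both second exons. Higher inocula do lower the latent fraction, but her two arms came from one transduced flask and share the same total infection. She can keep both her vector and her data.

**3. How should she analyze the experiment?**

She should proceed in the ordinary way. For each sample, she divides double-positive cells by all mCherry-positive cells and subtracts the result from one to get the latent fraction. She then reports the paired inhibitor-minus-vehicle difference across repeats, with a confidence interval. Laboratories differ on how much placement matters, so a routine PMA and ionomycin control is worth including to confirm that her reporter responds.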